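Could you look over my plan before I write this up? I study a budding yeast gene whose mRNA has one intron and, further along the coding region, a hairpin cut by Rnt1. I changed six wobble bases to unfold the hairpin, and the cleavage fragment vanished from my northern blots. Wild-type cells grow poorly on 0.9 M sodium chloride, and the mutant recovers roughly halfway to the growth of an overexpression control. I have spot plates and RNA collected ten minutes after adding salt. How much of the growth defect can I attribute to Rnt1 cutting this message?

Hold off on a number until you have compared your mutant with a small in-frame deletion and tested it for new splicing. Your six changes could have created a 3′ splice site (acceptor). Paired with an upstream 5′ splice site (donor), it would let the spliceosome send the message into decay. Rescue would then understate Rnt1's role even with cleavage fully blocked.

1. Read the edited region and its flanks for a new pyrimidine-adenine-guanine motif, particularly after a pyrimidine-rich tract and a plausible branch point. Consider cryptic donors as well as your intron's. If you find such a motif, choose other codons.

2. Delete a few codons at the hairpin tip, and verify that the shorter protein works. Confirm loss of cleavage by northern blot.

3. Run RT-PCR from upstream of the donor to beyond both the edit and the native acceptors. Sequence unexpected bands. Include a nuclear exosome mutant, since these products may be unstable.

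4. Disable the donor alone, in your substitution strain and ideally in the deletion strain, and grow everything side by side. The telling pattern is that the substitution rescues less than the deletion, the donor mutation closes that gap, and the donor mutation alone does little. The deletion-plus-donor strain controls for lost native splicing and altered nuclear retention.

5. Base your estimate on the allele without new junctions. If the substitution has none and matches the deletion, use either. Investigate any unexplained disagreement first.

6. Follow full-length RNA and both pathways' intermediates across salt concentrations and beyond an hour. Splicing-mediated decay can pause after salt shock, so your ten-minute sample could miss it. Cleavage may dominate at moderate salt, while growth at severe levels may require blocking both routes.

This artifact is known from one yeast gene, with the added decay inferred genetically, and there is no correction factor. Measure growth rates to get your magnitude.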